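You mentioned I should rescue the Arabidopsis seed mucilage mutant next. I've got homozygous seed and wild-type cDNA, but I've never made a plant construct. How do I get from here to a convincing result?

I'd express the coding sequence from its own promoter and floral dip the mutant. Avoid relying on 35S, which can perform poorly in the seed coat. Sow mutant and wild type now, since they need about five weeks to flower.

Amplify roughly 2 kb upstream of the start codon from genomic DNA, and the coding sequence from your cDNA. Join them by Gibson assembly in a binary vector with a terminator, choosing a plant marker your mutant doesn't already carry. Red seed fluorescence is especially convenient. Sequence the plasmid, then transform Agrobacterium GV3101.

Resuspend the bacteria to an OD600 of about 0.8 in 5% sucrose with 0.02 to 0.05% Silwet L-77. Dip a dozen plants, cover them overnight and repeat a week later. Dip others with empty vector.

Grow 15 to 20 independent T1 plants and confirm their mutant background. The seed coat is maternal, so T1 seeds will still look mutant, and rescue first appears in the T2 seeds. Shake these in water, stain with 0.01% ruthenium red and score them blind against wild-type, mutant and empty-vector seed from plants grown together. Restored mucilage in three independent lines, measuring about 30 seeds each, is convincing.

If none rescues, check expression in developing siliques and try the whole genomic locus, since introns or downstream sequence may matter.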